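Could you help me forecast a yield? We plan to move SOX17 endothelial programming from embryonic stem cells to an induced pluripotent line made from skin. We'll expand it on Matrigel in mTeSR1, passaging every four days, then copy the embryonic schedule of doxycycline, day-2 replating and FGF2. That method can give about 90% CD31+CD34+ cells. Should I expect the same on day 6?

I wouldn't count on it. You are copying a procedure from its official start, but your material has a life before then. Living things keep some of the state their surroundings gave them, so identical treatment can produce different responses. Mice that watch others learn to fear a tone, for example, learn that fear less well themselves if housed alone from the day before watching. Nobody knows why.

Your cells' housing is their expansion medium, and I suspect it will leave you short of 90%, which you might wrongly blame on their skin origin.

In embryonic cells, that purity follows several passages in albumin-free E8, while unadapted cultures give roughly 50–65%. The cause is unknown, the evidence rests on one line, and induced lines may do fairly well without adaptation. So split your stock, and grow half in E8 and half in mTeSR1 for about three passages. Induce both together and co-stain for CD31 and CD34 on the same days, from day 5 to day 8. If E8 wins, bank your working cells in it.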